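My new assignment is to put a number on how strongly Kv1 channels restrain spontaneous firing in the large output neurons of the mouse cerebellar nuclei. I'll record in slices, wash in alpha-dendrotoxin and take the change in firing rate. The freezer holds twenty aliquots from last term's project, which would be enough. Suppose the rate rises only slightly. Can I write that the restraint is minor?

I can't on those tubes alone. My number depends on how complete the block is, and frozen dendrotoxin appears to lose its effect on mouse cerebellar slices over weeks, even when aliquoted correctly. Twenty cells with weak stock would just give me a precise underestimate.

So I'll dissolve new toxin, note its age for each cell, and work to a four-week window, which is a convenient cutoff and no guarantee of potency. With fast synaptic transmission blocked, I'll measure the free firing rate before and after ten minutes in 100 nM. Then I'll restore the original interspike voltage with steady current and compare threshold, averaging at least 50 spikes per condition. That gives me a known response to check, though at about 4 mV on average, a weakened version would be easy to miss.

To interpret a slight effect from last term's tubes, I'd need to compare their threshold shift with fresh toxin's, in several cells each, interleaving slices under identical conditions. Those slices are better spent on the main question. I'll book the rig for next month and open a new vial on the first day.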